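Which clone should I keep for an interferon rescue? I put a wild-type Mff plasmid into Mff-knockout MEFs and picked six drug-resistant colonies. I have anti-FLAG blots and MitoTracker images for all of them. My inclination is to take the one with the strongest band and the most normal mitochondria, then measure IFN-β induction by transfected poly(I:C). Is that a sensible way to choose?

Your bands come from all tagged Mff, and fission is favored by Mff phosphorylated at the AMPK site, serine 146. Interferon induction depends on the unphosphorylated form, so neither screen predicts it. Stable wild-type Mff can become so heavily phosphorylated that all six clones might fail.

Transfect wild-type Mff without selection and stimulate about 24 hours later. For permanent clones, use S146A, which rescues IFN-β but loses normal metabolic control. The evidence is thin, so check any wild-type add-back by comparing its phosphorylated-to-total Mff ratio with that of parental MEFs.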